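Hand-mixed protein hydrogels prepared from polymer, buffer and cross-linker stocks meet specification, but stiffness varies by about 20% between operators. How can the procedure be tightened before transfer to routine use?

Standardise mixing and timing first, since these are the likeliest differences between operators.

- Premix polymer and buffer, add cross-linker last, and fix the vessel, batch size and mixing method. Twenty passes between coupled syringes is a reasonable start if gelation time allows. If you use gelatin peptides with concentrated phosphate, premix for at least 30 seconds and until clear, since a temporary precipitate can leave gels weak and uneven.
- Weigh viscous stocks or use positive-displacement pipettes, because air-displacement pipettes under-deliver them.
- Specify stock temperature, time to casting, cure conditions and age at testing.

To locate the variation, have three operators each make three batches from shared stocks, with one person testing them blind. If the gap disappears, investigate stock preparation and measurement technique. Otherwise, watch them work and repeat with the tightened procedure against a preset target, such as operator means within 10%. If that fails, move to a static or centrifugal mixer.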